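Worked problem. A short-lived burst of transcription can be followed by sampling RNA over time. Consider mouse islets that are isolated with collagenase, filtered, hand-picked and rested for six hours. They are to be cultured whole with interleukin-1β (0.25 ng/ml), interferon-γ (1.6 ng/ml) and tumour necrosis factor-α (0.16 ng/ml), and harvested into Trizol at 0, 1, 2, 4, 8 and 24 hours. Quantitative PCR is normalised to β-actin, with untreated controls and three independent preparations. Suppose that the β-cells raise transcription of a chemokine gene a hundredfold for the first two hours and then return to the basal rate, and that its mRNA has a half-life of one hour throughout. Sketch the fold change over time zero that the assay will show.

My first worry is that collagenase does more than free the islets. Digestion stress and contaminating endotoxin can induce chemokines, inflating time zero. However, six hours of rest is six half-lives, leaving under 2% of any finished burst. Even a hundredfold burst would leave the baseline only about 2.5 times too high. Continuing induction could compress the curve further, but I am given a basal rate to which transcription returns, and the untreated series would expose a falling baseline.

The cytokines also reach resident macrophages. These make up roughly 1% of islet cells, so each would need many times the output of an induced β-cell to reshape the curve. That matters when assigning an unknown transcript to a cell type, but here the β-cell response is given.

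I therefore expect ordinary synthesis and decay. During the burst, the fold change is 100 − 99 × 2^(−t), with t in hours, and afterwards the excess over 1 halves hourly. I would sketch about 1, 50, 75, 20, 2.2 and 1 at 0, 1, 2, 4, 8 and 24 hours. The curve peaks at two hours, short of a hundredfold, and any basal transcript from other cells would lower it somewhat.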